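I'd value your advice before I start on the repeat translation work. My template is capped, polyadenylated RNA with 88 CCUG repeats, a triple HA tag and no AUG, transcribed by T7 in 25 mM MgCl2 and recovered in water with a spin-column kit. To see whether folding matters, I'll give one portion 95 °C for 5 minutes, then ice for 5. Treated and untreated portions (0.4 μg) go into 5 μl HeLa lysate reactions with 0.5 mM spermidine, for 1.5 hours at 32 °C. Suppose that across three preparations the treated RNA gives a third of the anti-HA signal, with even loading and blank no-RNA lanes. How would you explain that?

I'll follow the RNA from transcription to the HA band. It starts in 25 mM magnesium, where a long repeat can form hairpins and intermolecular assemblies, some of which may survive purification or re-form on elution. Both portions share that history, so the difference must arise during heating and cooling.

My main worry is that magnesium travels with the RNA and cleaves it at 95 °C. A break separating the cap from the tag could abolish a molecule's signal, and even lysate loading would not reveal it. Losing two thirds of the signal takes roughly one break per molecule. Millimolar magnesium in mildly alkaline buffer can do that in five minutes, but a washed column removes most of the magnesium, and cleavage is much slower in unbuffered, slightly acidic water. I would expect some nicking, but probably too little to explain a threefold drop unless the cleanup is poor. RNA could also be left on the tube or in condensate, although a consistent loss of two thirds is unlikely after a spin-down.

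Next I ask what the intact RNA becomes. CCUG hairpins re-form quickly, so it will not enter the lysate unfolded. Snap-cooling at low salt should instead break up multimers and favour rapidly formed intramolecular folds. Spermidine and lysate salts will stabilise these, and need not restore the original arrangement at 32 °C. Since initiation without an AUG can depend strongly on nearby structure, a threefold effect is plausible.

My likeliest explanation is therefore that heating and snap-cooling changed the RNA's folding or association into a less translatable state. I would not describe that as proof that unfolded repeats translate poorly. To confirm it, I would run both portions on denaturing and native gels, expecting equal full-length RNA but altered native mobility. If the heated portion instead smears on the denaturing gel, I would repeat the treatment after chelating and desalting.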